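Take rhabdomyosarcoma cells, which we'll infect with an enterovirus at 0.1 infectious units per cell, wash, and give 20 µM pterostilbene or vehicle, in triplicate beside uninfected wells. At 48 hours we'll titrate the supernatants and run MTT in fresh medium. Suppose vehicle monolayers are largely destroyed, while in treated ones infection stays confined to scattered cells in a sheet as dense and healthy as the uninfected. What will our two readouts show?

We would expect much less infectious virus and a much higher MTT signal in the treated wells. At 0.1 infectious units per cell, only about a tenth of the cells are infected initially, so destroying the monolayer takes further rounds of replication and spread. Those rounds have happened with vehicle and have largely failed with pterostilbene.

Could the compound itself mislead us? It might lower virus yield by poisoning the host cells, but our treated sheet is as dense and healthy as the uninfected one. As a phenolic compound, it might also reduce some MTT directly, but changing the medium removes most of it, and any residue should contribute little beside a full sheet of living cells. Some will travel with the supernatant into the titration, too. However, a hundredfold dilution leaves at most 0.2 µM, and we will probably be reading endpoints at greater dilutions still. None of these effects could account for a difference in spread that we can already see in the wells.

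So the straightforward reading holds. Vehicle supernatants will have high titres, and treated ones will be far lower, plausibly by orders of magnitude, though probably still detectable because scattered cells are infected. MTT will fall to a small fraction of the uninfected value with vehicle and stay close to that value with pterostilbene. Together, our readouts will show that the compound limits virus multiplication and protects the monolayer.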